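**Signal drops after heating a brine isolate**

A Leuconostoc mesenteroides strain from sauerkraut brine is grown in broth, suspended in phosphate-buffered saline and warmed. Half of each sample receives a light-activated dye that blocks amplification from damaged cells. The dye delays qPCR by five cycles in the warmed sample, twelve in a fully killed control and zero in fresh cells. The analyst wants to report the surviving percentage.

Each cycle of delay means that roughly half as much DNA remains amplifiable. That reflects membrane damage, provided the dye silences dead cells thoroughly.

This condition fails for Halobacterium in concentrated brine, where dead cells alone can give five cycles. That organism needs sucrose-supported 2 M NaCl, EDTA to disaggregate its S-layer, and a long amplicon.

These bacteria, however, were treated in ordinary saline, and the killed control confirms strong suppression. Keep the standard protocol and report 2^−5, or about 3%, as membrane-intact.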